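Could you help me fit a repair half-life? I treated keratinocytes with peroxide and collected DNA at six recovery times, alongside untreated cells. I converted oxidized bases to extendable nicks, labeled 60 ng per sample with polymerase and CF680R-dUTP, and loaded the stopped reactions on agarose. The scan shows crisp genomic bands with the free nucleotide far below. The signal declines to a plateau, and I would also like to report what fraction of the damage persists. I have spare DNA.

Repeat the labeling before fitting, and pass every stopped reaction through a P30 gel-filtration spin column before loading. CF680R-dUTP stocks can carry fluorescent impurities that migrate with genomic DNA, so even your crisp bands are upper bounds. This background raises the plateau, which can masquerade as persistent damage, and it lengthens the half-life if you fit a decay to zero.

1. Include no-polymerase and no-DNA controls with the full amount of dye.
2. Run both with and without the column, since the size of this background is poorly documented. Fluorescence at the genomic position without DNA reveals the impurities. Purify again if the cleaned controls are not nearly blank.
3. Measure DNA after cleanup, because recovery varies.
4. Using dye standards in the same gel, calculate dye per microgram as (sample intensity − no-polymerase intensity) / (calibration slope × micrograms in the band).
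5. Subtract the untreated value and fit A × exp(−kt) + C, if that shape suits the data.

The half-life of the repaired portion is ln(2)/k, and the persistent fraction is C/(A + C).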